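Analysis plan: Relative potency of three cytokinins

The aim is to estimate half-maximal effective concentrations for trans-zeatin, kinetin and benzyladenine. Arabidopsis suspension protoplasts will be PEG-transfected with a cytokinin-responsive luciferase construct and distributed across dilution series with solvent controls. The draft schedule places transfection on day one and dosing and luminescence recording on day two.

We will move dosing to day one, because overnight background, probably from accumulated enzyme, can hide most induction and leave potency poorly determined. Baseline normalization cannot repair this.

Cells will receive 200 µM D-luciferin 6 hours after transfection and cytokinin after a further hour of baseline readings. We will fit dose-response curves to the treated-minus-solvent areas under the light traces and also report fold induction.

Since this schedule rests on one cell line, a pilot will compare 4-hour, 6-hour, 8-hour and overnight rests for separation from solvent relative to replicate noise.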